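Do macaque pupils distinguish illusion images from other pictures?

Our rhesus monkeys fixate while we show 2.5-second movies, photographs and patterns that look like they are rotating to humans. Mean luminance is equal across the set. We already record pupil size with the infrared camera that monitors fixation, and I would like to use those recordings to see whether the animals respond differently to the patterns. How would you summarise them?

Best answer: Keep the beginning of each trial, even though it is often thrown away as light reflex. In humans, responses to luminance-matched categories can split after roughly 350-500 ms, with illusions producing a short constriction. Analysing only the later portion can turn the rebound into an apparent dilation.

Average baseline-subtracted diameter across the full 2.5 seconds for every category. Then fit diameter = a + b × time where the traces first diverge, and compare slopes within each animal. A negative b can reveal a dip that cancels out in the mean.

The human starting point for that fit is 400-650 ms, but it is tentative even in people. Locate the divergence in separate pilot sessions with your monkeys, particularly if the images are brighter than your background, which may prolong reflex constriction.

Also show rearranged patterns that abolish the illusion for humans while preserving luminance, colour and shapes, and ideally contrast and spatial frequency. Check that fixation is equally stable. Without motion reports from the animals, describe a difference as stimulus-specific. It would not establish that they see rotation.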